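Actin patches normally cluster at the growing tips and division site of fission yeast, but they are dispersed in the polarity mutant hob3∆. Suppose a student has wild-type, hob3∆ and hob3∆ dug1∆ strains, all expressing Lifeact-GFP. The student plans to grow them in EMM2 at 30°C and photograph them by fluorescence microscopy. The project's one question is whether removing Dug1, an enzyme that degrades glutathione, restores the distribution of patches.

Images of this kind arise because Lifeact binds filamentous actin and carries GFP to it, so that each patch appears as a bright spot. A polarized cell has clusters of spots, whereas a depolarized cell has spots scattered along its length.

Tagged cells can mislead when the question is whether a supplement corrects shape. Glutathione narrows untagged hob3∆ dug1∆ cells to about normal width, although their tagged counterparts do not visibly change. A negative result about shape therefore calls for width measurements in untagged cells, with and without the enzyme.

This student, however, is asking only where the patches lie. They remain dispersed in hob3∆ with the reporter present, and their restoration by the dug1 deletion is a large change that the reporter shows well. Extra untagged strains are unnecessary for that purpose.

The student should go ahead with the three tagged strains, grow and image them under identical settings, and compare the proportion of cells with patches clustered at the tips or division site, using wild type as the reference.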